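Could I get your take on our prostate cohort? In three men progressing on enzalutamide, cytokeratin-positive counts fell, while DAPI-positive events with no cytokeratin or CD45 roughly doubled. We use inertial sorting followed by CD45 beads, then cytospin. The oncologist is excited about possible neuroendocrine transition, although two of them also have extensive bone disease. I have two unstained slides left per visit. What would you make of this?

I wouldn't call this neuroendocrine transition yet. My first bet is nontumor background, particularly immature myeloid cells and erythroblasts released from infiltrated marrow, along with bare nuclei, which escape CD45 beads and can be plentiful even in samples from healthy donors. Cytokeratin-low tumor cells are possible, but neuroendocrine cancers often retain dot-like keratin.

I would work in this order:

1. Review the existing images for intact cytoplasm, lobed nuclei and faint keratin dots. Compare counts per milliliter and processing delays between visits.
2. Check the matching blood counts and films. Nucleated red cells or a left shift would favor marrow spillover.
3. Stain one slide per visit with pooled CD45, CD66b, CD235a and CD61 in one exclusion channel, alongside broad keratin and NKX3.1. If the exclusion markers or bare nuclei explain the increase, bank the second slide.
4. If intact unknowns remain, stain the second for synaptophysin and INSM1, keeping the exclusion channel. Avoid relying on CD56, which also marks NK cells.

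Validate both panels first on donor blood spiked with LNCaP and NCI-H660 cells. At the next draw, stain an aliquot with fluorescent concanavalin A before fixation and count positive, lineage-negative objects without cytoplasm as bare nuclei. It also binds cell surfaces, so set the threshold on intact cells and isolated nuclei. Also save cells for single-cell copy number profiling, since alterations shared with the tumor would establish their origin even if prostate markers are lost.

If there is progression with disproportionately low PSA, liver metastases or lytic lesions, the oncologist should consider a biopsy without waiting for these results.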